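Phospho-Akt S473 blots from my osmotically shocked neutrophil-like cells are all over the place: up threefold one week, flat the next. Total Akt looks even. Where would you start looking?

I'd start with timing and handling, because Akt phosphorylation in these cells can change within a minute.

1. Run 0, 0.5, 1, 2, 5 and 10 minutes alongside an isotonic mock addition, stopping directly in hot SDS buffer or cold TCA. Spinning first lets the signal drift.
2. Compare unshocked lanes across weeks, since a high baseline hides induction. Standardise serum starvation at about an hour and avoid rough pipetting.
3. Check the dose. Half-strength medium may be borderline, since these cells can buffer it without a tension rise. The threshold is uncertain, so compare 140, 100 and 70 mOsm, keeping any chemoattractant constant.
4. Fix the differentiation day, density and passage range, and check CD11b.
5. Use fresh phosphatase and protease inhibitors, as even total Akt doesn't exclude dephosphorylation.

Include 100 nM fMLP for one minute each time. If that fails too, suspect the cells or processing. Rerunning good and flat lysates on one gel will show whether the blotting is responsible.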